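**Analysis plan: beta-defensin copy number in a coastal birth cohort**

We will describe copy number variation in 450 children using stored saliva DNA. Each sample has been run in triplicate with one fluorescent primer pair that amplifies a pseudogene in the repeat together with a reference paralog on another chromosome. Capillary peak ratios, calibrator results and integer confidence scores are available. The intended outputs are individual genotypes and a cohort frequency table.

Each peak ratio is generated only by copies that the primers can amplify. A primer-site variant, particularly plausible in a pseudogene, can remove one copy from all three replicates and leave a confident call one too low.

We will therefore retype samples by multiplex ligation-dependent probe amplification across the repeat's functional genes, regardless of confidence score. Calls that agree will be reported as confirmed. Signed differences will be tabulated without averaging.

Samples reading one lower in the original assay will be amplified with outer primers, cloned and sequenced. Variant and normal clones will be tested under the original conditions. We will estimate per-copy dropout as missed copies divided by total copies, since its frequency for these primers and this population is unknown.

Any child lacking a second measurement will retain the observed integer under "Copies detected by single-locus assay", footnoted as unconfirmed and possibly one copy low.

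Finally, we will compare the distribution with multi-marker results from similar populations and check whether rejected calls concentrate at high copy numbers.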